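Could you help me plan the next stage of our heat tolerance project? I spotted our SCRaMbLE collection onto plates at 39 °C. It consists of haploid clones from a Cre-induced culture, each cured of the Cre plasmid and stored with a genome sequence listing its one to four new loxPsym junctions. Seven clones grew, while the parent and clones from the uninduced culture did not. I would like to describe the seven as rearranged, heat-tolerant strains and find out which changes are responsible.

Start backcrossing the seven to wild type, because your main job is to learn which changes travel with tolerance. Your description of the strains is sound.

Calling survivors rearranged is risky when they come straight from an induced culture and the only evidence is a blank uninduced plate. Such cultures contain cells that escaped recombination, and these can account for most of the colonies under stress. That situation calls for selection on a Cre activity reporter and a genotyping survey. Every clone you spotted already had sequenced junctions, so you need neither.

I would proceed in this order.

1. Mate each clone to a wild-type strain of the opposite mating type. While the crosses are under way, repeat the 39 °C test from frozen stocks, including the parent and the mating partner.

2. Sporulate the diploids, dissect tetrads, and score the spores at 30 °C and 39 °C. Two tolerant and two sensitive spores per tetrad suggest a single locus. Large inversions can lower spore viability, so dissect extra tetrads for clones that carry them.

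3. Type the spores with PCR tags that distinguish synthetic from native DNA. Look for synthetic regions consistently present in tolerant spores and absent from sensitive ones.

4. Compare those regions with your junction lists. Give priority to junctions shared by independently derived tolerant clones, counting clones with identical genomes only once.

5. Recreate each leading change in the parent, and test it at 39 °C beside the original clone. Tolerance in the rebuilt strain shows that the change is sufficient.

6. Measure expression of the genes beside the junction. An inversion can suppress an intact gene by separating it from its 3′ untranslated region.

You can report seven rearranged, heat-tolerant strains now, and name the causal changes once the rebuilt strains support them.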